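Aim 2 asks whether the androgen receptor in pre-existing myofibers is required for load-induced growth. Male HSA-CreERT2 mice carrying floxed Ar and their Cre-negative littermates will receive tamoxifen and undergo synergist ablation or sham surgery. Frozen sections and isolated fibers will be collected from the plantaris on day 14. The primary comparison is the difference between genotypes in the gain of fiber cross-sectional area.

A quick genotype comparison could assign a progenitor defect to myofibers if tamoxifen overlaps with overload, when this driver seems also to act in differentiating satellite cell descendants, probably before fusion. We will therefore analyze only animals dosed 18 to 14 days before surgery, without maintenance treatment.

Deletion will be confirmed in unoperated muscle. Ar expression regained through fusion will be quantified by in situ hybridization, and marked recovery will render a null result inconclusive. Since published support is indirect and mixed, additional day 5 animals will provide sorted myogenic cells, including differentiating cells, for recombination testing.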